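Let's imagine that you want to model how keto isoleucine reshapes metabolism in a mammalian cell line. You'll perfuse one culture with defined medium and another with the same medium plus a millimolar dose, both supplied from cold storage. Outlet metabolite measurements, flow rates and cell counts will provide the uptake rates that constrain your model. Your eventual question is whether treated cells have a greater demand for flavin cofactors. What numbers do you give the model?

Most of you would use the control's inlet riboflavin for both cultures. But keto isoleucine can lower riboflavin in cold CHO medium before cells arrive. If yours does likewise, your model will mistake that loss for flavin demand.

So assay both finished media as fed. Multiply inlet minus outlet by perfusion rate, subtract the cell-free loss rate under culture conditions, and divide by viable density. If the inlets agree throughout, share one value. If they differ, use each culture's own, and compare at matched riboflavin before claiming that demand has changed.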